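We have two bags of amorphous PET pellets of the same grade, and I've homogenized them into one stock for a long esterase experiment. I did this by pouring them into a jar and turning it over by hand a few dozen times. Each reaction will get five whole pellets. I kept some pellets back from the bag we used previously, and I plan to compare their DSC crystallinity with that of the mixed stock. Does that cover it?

Comparing crystallinity is the standard check, and its weakness is that it misses mobile amorphous PET turning rigid and less digestible during grinding. That is why milled powders also need the height of their glass transition step measured. Your pellets were only tumbled by hand and remain whole, with no grinding or appreciable frictional heat, so go ahead as planned.

1. Take at least three reference pellets and several from different depths of the jar, so that you are likely to sample both bags.
2. Dry them at room temperature and slice 5–10 mg from each with a razor.
3. Record the first heating from 0 to 300 °C at 10 °C/min.
4. Subtract the magnitude of the cold-crystallization enthalpy from the melting enthalpy, then divide by 140 J/g to obtain crystallinity.
5. Compare stock and reference, provisionally allowing three percentage points. That limit is unvalidated, so adjust it to your repeatability.

If they agree and the stock's values do not split into two groups, start your reactions.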